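On a blot from peroxide-treated cells, disulfide-linked complexes of the protein p53 can be almost invisible if the cells grew in high glucose. Exposing them in plain buffer doesn't help. Their earlier feeding probably sustains systems that undo the bonds.

Similarly, human stem cells maintained in mTeSR1 medium can yield fewer blood vessel progenitors than cells adapted to E8 medium, despite identical induction. Nobody knows why. In both cases, a uniform test reports partly on the culture that preceded it.

Exercise.

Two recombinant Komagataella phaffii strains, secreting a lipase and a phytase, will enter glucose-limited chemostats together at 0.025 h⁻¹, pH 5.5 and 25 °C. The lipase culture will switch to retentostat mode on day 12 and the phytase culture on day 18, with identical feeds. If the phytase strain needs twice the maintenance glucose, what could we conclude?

Solution. The chemostat corresponds to the earlier growth medium, and the retentostat to the test. Here the histories differ in length, so phytase could be blamed for an effect of the calendar.

We could conclude nothing about the products. In this yeast, eighteen days instead of twelve can itself nearly double maintenance and lower viability and biomass yield, even after steady state. The evidence covers one strain, and the cause is unknown. Confirm steady state and switch both cultures at about seven volume changes, on day 12, inoculating the second six days later if necessary.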